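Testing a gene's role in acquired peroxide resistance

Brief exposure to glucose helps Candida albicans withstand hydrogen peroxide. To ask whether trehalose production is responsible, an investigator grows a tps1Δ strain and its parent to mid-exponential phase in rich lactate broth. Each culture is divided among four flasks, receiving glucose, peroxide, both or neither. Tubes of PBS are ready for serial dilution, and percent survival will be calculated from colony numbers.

Replace the PBS with sterile 1 M sorbitol for both strains, including washes, and plate promptly. PBS itself can kill the mutant, probably by hypoosmotic shock. Dividing by an untreated count removes this loss only if stressed and unstressed cells suffer it equally, so trehalose may wrongly appear unnecessary. With sorbitol, prototrophic strains and gentler peroxide doses, expect glucose to give the mutant no protection. The diluent's separate contribution is uncertain. Check it by holding cells from every flask in PBS, sorbitol and broth for 20 minutes and comparing colony yields.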